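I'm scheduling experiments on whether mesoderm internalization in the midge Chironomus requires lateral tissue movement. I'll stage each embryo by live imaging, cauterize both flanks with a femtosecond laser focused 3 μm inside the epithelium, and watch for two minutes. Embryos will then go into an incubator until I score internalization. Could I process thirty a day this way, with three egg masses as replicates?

Age differences between egg masses would be the usual objection, but staging each embryo takes care of them.

What concerns me is the long unwatched interval during which an attachment has to hold. Things secured under mild conditions can come adrift when conditions change, and an endpoint won't tell you so. Cultured intestinal glands, for example, can leave their dish in magnesium-free buffer, probably because their adhesion proteins need the ion, and the loss can masquerade as increased hormone secretion.

Your attachment is between flank and vitelline membrane, and the change is the onset of gastrulation. Should it fail in the incubator, you would score freed embryos as internalizing despite restraint. All three replicates would share that error.

In Drosophila, cauterizing 2–5 μm below the tissue surface gives just such a short-lived hold, whereas cauterizing at the epithelium–membrane interface lasts through invagination. For a midge this is only a suspicion, so give your first day to comparing the two depths. With a 1,030 nm laser and a 1.1 NA objective, begin around 200 mW at the back aperture and 40 ms, and adjust from there. Film the whole of internalization, checking each flank for renewed ventral movement. Then set your daily number by how many embryos you can follow in full, because even a well-placed anchor can tear.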